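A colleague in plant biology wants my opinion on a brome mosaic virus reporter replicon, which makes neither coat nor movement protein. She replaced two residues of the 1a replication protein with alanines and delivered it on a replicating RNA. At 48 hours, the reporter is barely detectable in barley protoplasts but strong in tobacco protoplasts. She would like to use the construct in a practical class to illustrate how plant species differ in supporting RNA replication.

My first question is what those tobacco cells now contain. The RNA encoding 1a is itself copied by an error-prone polymerase, so restored wildtype could outcompete the mutant inside individual protoplasts. Both plants might need the residues, with only one culture showing takeover. The evidence for this is slim and comes from animal virus replicons, so I want a direct test.

I'll ask her for input transcript and RNA at 4, 12, 24 and 48 hours, with matching reporter readings. After removing DNA, we'll run RT-PCR over the site, include a reaction without reverse transcriptase, and inspect the Sanger traces. At every substituted position, I'll calculate wildtype height divided by combined peak height. Should RNA levels sit near a polymerase-dead control, we'll sequence the negative strand to avoid residual inoculum.

Growing wildtype peaks would mean that tobacco penalises the mutant too, and we'd start again from a fresh, verified clone to address contamination. I'd teach this as tolerance only after seeing retained alanines, no compensatory changes elsewhere, and an early rise matching wildtype.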